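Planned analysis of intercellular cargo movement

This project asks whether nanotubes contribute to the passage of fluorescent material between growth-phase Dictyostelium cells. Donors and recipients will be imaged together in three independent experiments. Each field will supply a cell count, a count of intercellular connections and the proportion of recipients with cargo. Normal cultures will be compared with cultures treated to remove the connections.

**Reference condition.** We will remove tubes with 50 µM cytochalasin D. Actin disruption alone is an inadequate criterion in this organism, where tubes develop under 5 µM latrunculin A and become about 25 times as frequent under 10 µM latrunculin B, potentially on a microtubule scaffold. A latrunculin baseline could therefore conceal real transfer.

**Verification.** Since the supporting evidence is modest, each experiment will include vehicle, cytochalasin D, 10 µM latrunculin B and their combination, all at 0.35% DMSO in HL5. Following 20–60 minutes at 22 °C, we will collect unfixed z-stacks at 0.5 µm spacing without washout, scoring connections raised above the substrate among roughly 1,000 cells per arm.

**Acceptance rule.** Tubes must be numerous under latrunculin alone and essentially absent from both cytochalasin arms. Otherwise, we will revisit imaging, dose or timing. A zero count among N cells will carry an approximate 95% upper bound of 300/N tubes per 100 cells, assuming independence.

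**Estimate.** We will subtract the cytochalasin-only cargo-positive proportion from the vehicle proportion. Attributing this drug-sensitive difference to nanotubes will require movies of cargo in transit.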